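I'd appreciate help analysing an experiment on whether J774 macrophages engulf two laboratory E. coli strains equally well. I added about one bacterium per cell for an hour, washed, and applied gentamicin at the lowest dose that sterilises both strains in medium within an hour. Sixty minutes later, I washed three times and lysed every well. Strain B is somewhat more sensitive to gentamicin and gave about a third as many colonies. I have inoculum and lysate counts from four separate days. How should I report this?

Macrophages gradually take up aminoglycosides by pinocytosis, so intracellular counts can depend on how long the cells sit in the drug. This matters when a maintenance dose stays on for many hours and makes a sensitive strain seem to survive poorly. Your wells were all lysed straight after a one-hour kill. There was no prolonged exposure, so the standard uptake analysis is appropriate.

1. Convert colonies to colony-forming units (CFU) per well, allowing for dilution, plated volume, and total lysate volume.
2. Calculate percentage uptake as 100 × lysate CFU / inoculum CFU. Use each strain's own inoculum from that day, since unequal inputs could explain part of the raw gap.
3. Average replicate wells within each day, giving four independent values per strain.
4. Compare the log-transformed percentages with a paired t-test, pairing by day. Report the uptake ratio with its confidence interval, and show the individual points.

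If the gap remains after allowing for the inocula, report lower uptake of strain B under these conditions. Your protocol can stay as it is.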